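A total that has several sources exaggerates any one source to which it is wholly credited.

Gland RNA counts, used to estimate peptide abundance, include reads from a transcript's untranslated tail. In some genes these dominate, and nobody knows why. A peptide that is barely made can then appear to be a leading product.

Similarly, the amount of structural protein spun down from culture fluid is often taken as the yield of non-infectious virus-like particles. A mutant unable to build recognisable particles can still give plenty, probably as aggregates on membrane fragments. Both readouts can be large when their target is small.

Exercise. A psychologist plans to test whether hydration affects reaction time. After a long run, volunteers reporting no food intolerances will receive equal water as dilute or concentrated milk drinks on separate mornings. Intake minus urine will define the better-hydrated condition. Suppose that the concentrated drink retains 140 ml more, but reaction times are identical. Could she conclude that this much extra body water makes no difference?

Solution. Her hydration measure is also a composite, swollen by every loss that she doesn't collect. Stool water is her equivalent of tail reads or pelleted aggregates. It tends to inflate the concentrated drink's figure more, so she might dismiss an effect of hydration without ever having changed hydration.

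She could not draw that conclusion. Hard exercise followed by a concentrated milk drink can produce malabsorption in people with no known lactose intolerance, and stool losses can equal or exceed the urine saved. She should weigh stools in both conditions for at least four hours, subtract their water (75–90% of mass), and check plasma osmolality and volume before calling either condition better hydrated.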